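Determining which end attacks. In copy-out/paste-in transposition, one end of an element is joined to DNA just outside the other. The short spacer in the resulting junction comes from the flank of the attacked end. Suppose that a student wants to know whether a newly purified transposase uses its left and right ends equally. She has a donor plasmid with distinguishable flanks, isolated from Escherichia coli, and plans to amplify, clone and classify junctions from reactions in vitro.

Most people would add enzyme directly to the isolated plasmid, but this may leave no junctions to classify. Supercoiled donor can suppress end joining even in a transposase whose integration step benefits from supercoiling. Linearize the plasmid with one backbone cut, leaving ends and flanks intact, and then add the enzyme. Amplify outward through the ends, sequence a few dozen clones, and tally only true junctions by the origin of their spacers. Because this preference is documented for just one enzyme, test equal supercoiled donor in parallel, cutting it after the reaction stops.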